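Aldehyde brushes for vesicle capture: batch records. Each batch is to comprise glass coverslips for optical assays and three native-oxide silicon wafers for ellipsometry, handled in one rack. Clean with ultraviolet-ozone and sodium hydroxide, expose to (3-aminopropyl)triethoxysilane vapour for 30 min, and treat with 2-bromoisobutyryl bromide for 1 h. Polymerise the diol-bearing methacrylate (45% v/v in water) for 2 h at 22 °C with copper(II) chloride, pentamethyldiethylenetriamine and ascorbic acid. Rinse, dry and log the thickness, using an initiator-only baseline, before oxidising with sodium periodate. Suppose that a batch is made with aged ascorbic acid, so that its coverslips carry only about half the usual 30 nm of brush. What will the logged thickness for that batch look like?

Thickness is measured on silicon, although the assays use glass, so the log depends on the two growing similar brushes. Native oxide and cleaned glass both present silanol groups, and here they receive the same silane and initiator treatments in one rack. Small differences in grafting density are possible, but they are unlikely to mask a twofold change. Aged ascorbic acid generates less of the active copper(I) catalyst throughout the shared solution, slowing growth on wafers and coverslips alike. All three wafers should therefore read roughly 15 nm above the initiator baseline, against the usual 30 nm. The log will flag the thin batch before oxidation, and it should be remade with fresh ascorbic acid.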